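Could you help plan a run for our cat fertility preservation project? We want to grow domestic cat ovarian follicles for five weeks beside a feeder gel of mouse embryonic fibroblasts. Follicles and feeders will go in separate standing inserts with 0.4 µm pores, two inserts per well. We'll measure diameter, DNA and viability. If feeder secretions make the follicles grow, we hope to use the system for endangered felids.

Build the plan around proving that the added tissue is feline. Despite the membranes, fibroblasts can reach a nearby insert in about three weeks and envelop its specimens. A follicle coated in mouse cells could be wider, contain more DNA and remain viable.

This concern rests on qualitative microscopy, and results elsewhere are mixed. The following steps are reasoned precautions, not yet validated, for checking your system.

1. Establish identification first. Confirm that a mouse-specific PCR detects feeders but not unexposed cat follicles. Ideally, also use feeders expressing a stable fluorescent protein, as tracking dyes dilute over weeks.

2. Set up follicles beside cell-free gel, and feeders beside an empty insert. Cells in the empty insert establish crossover. Finding none is insufficient, because follicles might attract them.

3. Each week, scan the well floor, insert walls and follicles. Note when growth improves and when any feeders arrive. If visibility is poor, fix spare wells near days 14 and 21.

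4. On the final day, image the follicles where they lie, unrinsed. Afterward, stain both faces of the membranes and the floor for nuclei.

5. Test the follicles for mouse material before interpreting diameter or DNA. This is the essential measurement, so keep any surrounding layer in the sample. Run feeder gel and unexposed follicles alongside.

6. Report wells with crossover divided by wells examined, and calculate the growth effect both including and excluding them. If you find crossover, try hanging inserts or a new plate at every medium change, then repeat the checks.

7. Give another group filtered feeder-conditioned medium. Similar growth supports an effect that needs no contact. No growth is inconclusive, since the factors may decay or require an exchange between the tissues.

If you cannot confirm separation, describe any improvement as a co-culture benefit for which contact remains possible.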